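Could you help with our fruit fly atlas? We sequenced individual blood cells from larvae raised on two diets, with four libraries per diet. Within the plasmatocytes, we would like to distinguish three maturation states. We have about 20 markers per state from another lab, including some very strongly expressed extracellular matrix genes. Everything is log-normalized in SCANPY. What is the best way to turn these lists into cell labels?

I would make Adjusted Neighborhood Scoring your default. Your matrix genes probably fall in the top expression bin used by `score_genes`, where controls can be far more or less abundant than the marker. That raises or lowers an entire list's score and can funnel similar plasmatocytes into a single state.

First, gather the plasmatocytes from all eight libraries, so both diets use identical controls, and rank genes by mean expression. Remove markers ranking in the first 50. If a list becomes too short, add markers or shrink the window below, keeping the exclusion at half its width.

Next, for each list, leave its genes out of the ranking and average every window of 100 consecutive genes. Match each marker to the window nearest its mean. Within each cell, average the differences between markers and their control means, then assign the state scoring highest.

Finally, verify that scores average close to zero and that different independent clusters favor different lists. Borrowed markers may transfer poorly, and these relative scores alone cannot show that a state occurs in your larvae.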